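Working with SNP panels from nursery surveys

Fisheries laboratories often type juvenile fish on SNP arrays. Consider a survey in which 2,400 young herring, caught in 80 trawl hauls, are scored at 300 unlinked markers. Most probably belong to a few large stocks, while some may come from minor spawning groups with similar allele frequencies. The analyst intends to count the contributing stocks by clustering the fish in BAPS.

Whatever the marker, a modest upper bound on K forces a coarse starting partition, from which minor stocks may never separate, even across replicates.

First cluster whole hauls. Their best log marginal likelihood is a score that individual clustering can attain with the same data and model. Then cluster individual fish, lifting the bound through the hundreds until the score equals or exceeds that target and stabilizes. Where possible, also initialize from the haul partition. Keep the best result. Heavily mixed hauls set a weak target, leaving higher bounds as the main safeguard.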